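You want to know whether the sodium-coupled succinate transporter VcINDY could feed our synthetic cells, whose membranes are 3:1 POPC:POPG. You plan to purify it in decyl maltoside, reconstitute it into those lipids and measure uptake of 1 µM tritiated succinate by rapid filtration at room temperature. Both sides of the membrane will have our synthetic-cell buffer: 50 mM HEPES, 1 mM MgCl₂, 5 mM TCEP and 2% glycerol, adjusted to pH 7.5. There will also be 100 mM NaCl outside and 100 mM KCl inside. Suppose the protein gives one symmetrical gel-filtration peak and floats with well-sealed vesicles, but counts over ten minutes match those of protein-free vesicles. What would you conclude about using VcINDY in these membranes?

A symmetrical peak and flotation with sealed vesicles argue against aggregation, failed incorporation and leakage, although they don't prove the protein is active. Mixed orientation shouldn't abolish uptake by a reversible carrier. POPC and POPG are fluid at room temperature, and nothing here yet singles them out as the problem.

The driving force looks adequate. Even if the buffer was adjusted with NaOH, putting roughly 40 mM sodium on both sides, an inward gradient remains, and coupling to three sodium ions amplifies it. Charge buildup could slow transport, but should allow some early uptake. At pH 7.5 succinate is mostly the transported dianion, and ten minutes should be long enough to see it accumulate.

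Using 1 µM succinate is reasonable for a carrier with micromolar affinity, but it leaves the site open to competition from anything abundant that resembles it. HEPES and glycerol are poor candidates, and 1 mM magnesium should bind little of the succinate. TCEP, however, carries three carboxylates on short flexible arms, and VcINDY recognises its substrates largely through a pair of carboxylates.

At a few micromolar, TCEP would hardly concern me. At 5 mM it outnumbers succinate five thousand to one, so even binding a hundred times more weakly could suppress most of the uptake. Its benefit as a reductant probably levels off well below that concentration, while any inhibition would keep growing. A blocked transporter would also look perfectly healthy by gel filtration and flotation. This is an inference from its structure, and I don't know that it binds.

I would conclude that VcINDY shows no detectable uptake in this buffer, and would not reject it for these membranes. My leading suspect is TCEP, so I would repeat the reconstitution in the same lipids with TCEP omitted from both sides, assaying one portion with 5 mM added back outside at matched pH and sodium. Uptake that appears and is then suppressed would mean your synthetic cells need a different reductant. I am confident the present result can't establish lipid incompatibility, and moderately confident that removing TCEP will reveal transport.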